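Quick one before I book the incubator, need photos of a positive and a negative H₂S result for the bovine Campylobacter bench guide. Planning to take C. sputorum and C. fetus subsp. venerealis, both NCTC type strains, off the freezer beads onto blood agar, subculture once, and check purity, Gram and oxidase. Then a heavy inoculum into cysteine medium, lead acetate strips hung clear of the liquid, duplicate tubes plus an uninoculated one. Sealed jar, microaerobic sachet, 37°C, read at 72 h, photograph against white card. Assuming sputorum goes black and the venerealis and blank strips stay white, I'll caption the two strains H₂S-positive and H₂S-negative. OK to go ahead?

Sharing a jar is the first thing to weigh, because H₂S travels and lead acetate is very sensitive. As a rough estimate, 5 mL of medium with 0.02% cysteine could yield up to 8 micromoles, or tens of parts per million in a typical jar if it all escaped. That could darken neighbouring strips. However, some stays dissolved, and the strip in the producing tube carries micromoles of lead to trap much of the rest. Your uninoculated tube tests for both gas transfer and breakdown of the medium, so a white blank would settle those concerns.

The white venerealis strip is less self-explanatory. It is the expected result for the type strain, but an inactive culture would look identical. Venerealis is fastidious, and a vigorous sputorum reaction does not prove that both organisms grew. Still, a fresh, heavy inoculum given 72 hours at 37°C in a microaerobic atmosphere should be adequate, and your subculture establishes viability beforehand. A few tubes are also unlikely to exhaust the roughly 150 mL or more of oxygen left in a standard jar.

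What remains is how readers will use the captions. Lead acetate over cysteine detects far smaller amounts of sulfide than triple sugar iron agar does. C. fetus subsp. fetus and venerealis biovar intermedius typically darken these strips while remaining negative in that agar, whereas sputorum is positive by both methods. An unqualified caption could therefore lead someone to exclude venerealis, or suspect sputorum, on the strength of a black strip.

Book the incubator and run it as planned, with one precaution: put the method and strain number in each caption, for example “H₂S-negative by lead acetate strip over cysteine medium, 72 h”. With the results you describe, I am fairly confident that the risk of mislabelling either strain is low.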